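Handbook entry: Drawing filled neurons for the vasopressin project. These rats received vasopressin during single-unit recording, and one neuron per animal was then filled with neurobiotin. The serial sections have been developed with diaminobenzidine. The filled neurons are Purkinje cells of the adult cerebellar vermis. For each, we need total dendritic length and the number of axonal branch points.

1. Check the cell type. Vasopressin magnocellular neurons can have several axon-like processes, so each process must be followed fully before naming. These are Purkinje cells, which have one axon, so ordinary tracing applies.
2. Identify the axon entering the granular layer, since it leaves opposite the dendritic tree.
3. Follow it and count its branch points, including those of recurrent collaterals, because these belong to the same axon.
4. Trace the remaining tree in the molecular layer as dendrite and sum its length. No search for additional axons is needed.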